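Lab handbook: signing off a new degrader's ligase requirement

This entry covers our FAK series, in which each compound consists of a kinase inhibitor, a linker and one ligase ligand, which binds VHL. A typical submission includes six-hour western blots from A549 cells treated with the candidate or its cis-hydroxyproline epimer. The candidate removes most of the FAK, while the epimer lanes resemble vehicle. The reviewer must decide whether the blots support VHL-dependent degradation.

This pattern arises because inverting the hydroxyproline stereocenter abolishes useful VHL binding. Epimers can mislead when a second ligase arm turns extra cellular exposure into compensating degradation. These compounds recruit only VHL, so use the ordinary reading.

1. Confirm that doses and times match, so the comparison is fair.
2. Normalize FAK to a loading control and vehicle, because uneven loading can mimic loss.
3. Check that replicates agree, since one blot can mislead.
4. Record the result as supporting VHL dependence, because disabling the sole recruiting arm stopped degradation.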